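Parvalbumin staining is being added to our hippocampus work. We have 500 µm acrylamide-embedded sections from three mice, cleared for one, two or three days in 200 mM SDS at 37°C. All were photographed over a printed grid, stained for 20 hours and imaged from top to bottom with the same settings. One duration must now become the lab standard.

Picking the clearest photograph could cost you deep interneurons. Antibodies usually perform best after one or two days and lose reach by the third, probably as epitopes deteriorate.

1. Mask the cells in every plane and take the inside mean minus the outside mean, which removes background.
2. Locate where that value falls to half its maximum, since healthy surfaces can hide poor interiors.
3. Adopt the duration giving deep, bright labeling, because epitope loss can produce dim but deceptively flat profiles.
4. Check that all three mice agree, as findings vary between laboratories.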